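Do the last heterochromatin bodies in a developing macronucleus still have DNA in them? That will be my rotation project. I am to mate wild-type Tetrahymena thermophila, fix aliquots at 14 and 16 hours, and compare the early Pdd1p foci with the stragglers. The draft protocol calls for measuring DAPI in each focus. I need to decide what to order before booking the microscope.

The essential purchase is an anti-DNA antibody. Across this window, the bodies look DAPI-poor even with DNA inside, while the antibody gives an intense signal. Following the draft could have me describing empty shells at both times for no good reason.

I will pick out discrete Pdd1p foci and assess each in the antibody channel. I also need DNase for one control slide, and I will skip the anti-DNA antibody on a second. Unless both lose the signal, I have troubleshooting to do before scoring. Most exconjugants lack Pdd1p staining by 15 hours, so I should prepare extra slides of the later aliquot.

A Cy3-labeled Tlr1 probe, hybridized ahead of Pdd1p staining, will give supporting evidence at 14 hours. Tlr1 disappears at around 16 hours, but it is only one element, so its absence then would not show that a body has no DNA.

My comparison will be of relative staining, because I cannot equate brightness with concentration. I will order the antibody, DNase and probe, and revise the protocol today.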